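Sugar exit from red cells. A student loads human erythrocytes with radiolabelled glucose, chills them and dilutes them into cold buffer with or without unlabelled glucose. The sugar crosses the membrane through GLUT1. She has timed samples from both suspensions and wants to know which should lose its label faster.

Expect faster loss with external glucose. That prediction would be unsafe for two different substrates sharing a polyspecific carrier such as OCT1, where the added compound can inhibit efflux and roughly double retention even well below its uptake Km. Here, however, glucose is exchanging with glucose on GLUT1, which in the cold reorients faster loaded than empty. Ordinary trans-stimulation applies. Plot the logarithm of the fraction of label remaining against time, take each initial slope, and divide the slope with glucose by the slope without it to obtain the stimulation factor.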